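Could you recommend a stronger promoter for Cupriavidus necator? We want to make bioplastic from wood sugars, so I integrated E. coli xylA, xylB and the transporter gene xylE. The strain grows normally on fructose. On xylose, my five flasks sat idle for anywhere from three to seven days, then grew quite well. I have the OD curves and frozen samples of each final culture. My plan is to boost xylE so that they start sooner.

Hold off on the promoter. Late, scattered starts suggest mutants escaping a harmful or overactive component, which stronger expression could worsen. Growth on fructose can hide this.

Retest colonies from separate flasks on xylose, and sequence the cassette in those that start promptly. Repeated stops or frameshifts in one gene argue for removing it. For missense changes, delete the gene to see whether it is still needed. Rebuild the change in the unevolved parent, and require both lag and rate to match the isolates. Findings vary between labs and hosts, so let that test decide.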